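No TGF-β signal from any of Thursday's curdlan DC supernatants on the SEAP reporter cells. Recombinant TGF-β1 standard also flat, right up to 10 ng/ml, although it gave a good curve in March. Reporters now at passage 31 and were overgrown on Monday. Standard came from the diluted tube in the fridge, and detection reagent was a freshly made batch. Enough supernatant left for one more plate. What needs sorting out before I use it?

Get the standard working before using any supernatant. The fridge dilution is the likeliest culprit, as dilute TGF-β sticks to plastic, but the reporters are suspect too.

1. Thaw early-passage reporters and keep them subconfluent, with the recommended selection.
2. Test fresh standard, reconstituted as directed with carrier protein, against the fridge tube on old and new cells.
3. Check the detection reagent with known SEAP-positive medium.
4. Once the curve is back, run your samples untreated, since curdlan raises active rather than total TGF-β. Activation is slow, so harvests from the first few hours may still be negative. For total TGF-β, acidify any spare sample with 20 µl of 1 M HCl per 100 µl for ten minutes, then neutralise with 20 µl of 1.2 M NaOH/0.5 M HEPES. Include medium treated alike, as serum contributes TGF-β.

Meanwhile, keep the supernatants at −80°C. If the reporters stay flat, use an ELISA for free active TGF-β, without acid treatment.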